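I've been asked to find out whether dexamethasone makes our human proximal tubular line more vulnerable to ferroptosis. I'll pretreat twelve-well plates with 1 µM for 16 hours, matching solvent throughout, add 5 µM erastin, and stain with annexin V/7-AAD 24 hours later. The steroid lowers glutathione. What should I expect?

Solvent toxicity won't explain any difference, since every well gets the same amount. But I'm starting a process and looking only once, and cells that keep adjusting can erase or invert an early gap. T cells with weak and strong receptors can look identical overnight, because their activation marker plateaus and the laggards catch up.

So my steroid's early harm could be invisible by 24 hours. I'd have guessed a tie, but these death curves can actually cross, with more death on dexamethasone at 16 hours and less at 24. Probably receptor-driven ferritin restricts iron enough to outweigh the glutathione loss. I could report pure protection and miss half the response.

That timing rests on one line, so I'll sample from first deaths until most controls die, including 16 and 24 hours. Each time I'll divide steroid viability by vehicle viability, expecting a ratio below 1 and later above it. I'll measure ferritin, labile iron and glutathione in both phases.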